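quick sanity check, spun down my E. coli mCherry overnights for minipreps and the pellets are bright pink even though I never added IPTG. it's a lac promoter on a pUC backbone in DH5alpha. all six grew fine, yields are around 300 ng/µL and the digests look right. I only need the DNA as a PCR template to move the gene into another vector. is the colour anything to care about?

No, pink pellets are normal for that setup, and your DNA is fine to use. A pUC plasmid runs to hundreds of copies per cell, which swamps the small amount of Lac repressor that DH5alpha makes from its chromosome. The promoter is therefore largely on without IPTG, and mCherry is stable enough to build up overnight. The colour is even reassuring, since it shows that the gene makes working protein.

For the PCR, dilute a prep to about 1 ng/µL and use 1 µL in a 50 µL reaction, with a high-fidelity polymerase and around 25 cycles. Afterwards, treat with DpnI for an hour at 37°C and clean up the product, or gel purify it if there are extra bands. Template carryover is the main thing to avoid, because intact pUC transforms very efficiently, particularly troublesome if your new vector uses the same antibiotic. Pink colonies on the cloning plate could then be the old plasmid, so screen with one primer in the new backbone and sequence the final construct.

If you ever want the expression turned down, add 0.5 to 1% glucose to the medium or use a lacIq strain such as XL1-Blue, but there's no need to regrow anything for this job.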